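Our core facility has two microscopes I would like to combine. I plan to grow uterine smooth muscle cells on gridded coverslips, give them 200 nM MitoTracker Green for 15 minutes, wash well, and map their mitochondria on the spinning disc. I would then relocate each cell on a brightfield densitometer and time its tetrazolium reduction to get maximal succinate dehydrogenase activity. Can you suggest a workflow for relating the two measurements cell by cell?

Staining, washing and then assaying is customary, but the dye can leave the enzyme's maximal rate depressed, even with an artificial electron carrier. Moving to another microscope will not undo that.

Keep your grids, and transduce with matrix-targeted GFP for 24 hours in place of staining. Then image, relocate and assay. Because the supporting evidence is slim and comes from airway cells, check that 20–30 imaged GFP cells react as fast as a similar number of unlabelled cells. Stay with GFP throughout, since its volume densities run above MitoTracker's.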